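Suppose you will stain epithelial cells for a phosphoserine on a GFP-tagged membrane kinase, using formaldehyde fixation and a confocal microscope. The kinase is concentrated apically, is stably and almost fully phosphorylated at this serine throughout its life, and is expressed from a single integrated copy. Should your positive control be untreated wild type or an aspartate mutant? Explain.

Model answer: The tag and the antibody report different things, namely all of a protein and its modified fraction. Their patterns can diverge when the modification is brief and confined to one location. A kinase phosphorylated only as it leaves a membrane may be unstained there until trapping reveals it inside, while an aspartate mimic, if recognised, stains at the membrane because phosphatases cannot erase its epitope.

That requires a largely unphosphorylated membrane pool. Here nearly every molecule keeps its phosphate, so both signals report the same population.

Use untreated wild type. Run the usual alanine negative alongside, and accept runs in which wild-type staining follows the apical GFP and the negative lacks that pattern.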